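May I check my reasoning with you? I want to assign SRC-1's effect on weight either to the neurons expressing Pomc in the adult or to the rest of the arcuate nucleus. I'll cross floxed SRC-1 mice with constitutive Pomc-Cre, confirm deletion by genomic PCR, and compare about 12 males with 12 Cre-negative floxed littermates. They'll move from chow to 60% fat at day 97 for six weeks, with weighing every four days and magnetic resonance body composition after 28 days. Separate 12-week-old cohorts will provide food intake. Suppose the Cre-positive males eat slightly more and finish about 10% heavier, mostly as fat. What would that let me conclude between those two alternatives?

Assigning a phenotype with a constitutive Cre assumes that the cells which have ever expressed the driver are those expressing it in the adult. That holds for stable identity markers, but Pomc is transiently expressed in many embryonic hypothalamic precursors that later adopt other fates. Recombination is permanent, so roughly a quarter of Npy/Agrp neurons, along with some kisspeptin neurons, would also lose SRC-1.

This is a substantial population, and it belongs to the very alternative being tested. Agrp neurons drive feeding powerfully, so a change in a fraction of them could plausibly produce slight overeating and a 10% weight difference. Genomic PCR confirms recombination without identifying the cells, and Cre-negative littermates cannot separate them either.

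The driver also acts in the pituitary and some hindbrain neurons, and deletion is present throughout development. Altered corticosterone or circuit formation could therefore contribute, although these are less direct explanations.

The result would show that SRC-1 in the Pomc-Cre lineage restrains fat gain in males on this diet. Adult Pomc neurons remain a good candidate, but the experiment cannot decide between them and the rest of the arcuate. That requires adult deletion with tamoxifen-inducible Pomc-CreERT2, tamoxifen-treated controls and cell-level confirmation of loss, ideally alongside an Agrp-Cre comparison.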